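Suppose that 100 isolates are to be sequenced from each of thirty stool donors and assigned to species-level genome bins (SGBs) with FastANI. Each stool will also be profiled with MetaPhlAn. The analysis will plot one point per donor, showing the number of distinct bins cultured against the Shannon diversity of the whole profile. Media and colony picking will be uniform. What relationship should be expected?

Two classification methods are in use, and methods that inspect different features need not give an organism the same name. Indeed, MetaPhlAn's markers can place all the isolates of a whole-genome bin under another SGB. Anyone looking up those isolates in the profile would retrieve a false absence or another bin's abundance.

Such disagreements may well occur here, but no isolate is ever looked up. Each axis is calculated within one method, and the two values are paired by donor. Calling a bin by another name changes neither the number of bins nor the Shannon index.

A positive relationship is plausible, since a more diverse stool offers more species to pick, though selective growth and the limit of 100 colonies may weaken it. Calculate both summaries from the labels as they stand, and assess the trend with a rank correlation.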